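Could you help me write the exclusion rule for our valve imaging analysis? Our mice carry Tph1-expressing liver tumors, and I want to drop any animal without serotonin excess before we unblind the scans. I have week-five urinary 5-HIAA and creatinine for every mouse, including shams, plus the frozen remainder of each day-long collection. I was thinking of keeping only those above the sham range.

A quick cutoff on those numbers could discard mice with real valve disease, because their 5-HIAA can remain near sham levels. Assay unconjugated serotonin in the frozen 24-hour urine by electrochemical HPLC or LC-MS/MS, and base your rule on ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. Derive the threshold from your shams and validate it in another cohort before excluding any animal. Support for this marker is limited and varies between laboratories, so check in that cohort how well each analyte follows right heart valve volume.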